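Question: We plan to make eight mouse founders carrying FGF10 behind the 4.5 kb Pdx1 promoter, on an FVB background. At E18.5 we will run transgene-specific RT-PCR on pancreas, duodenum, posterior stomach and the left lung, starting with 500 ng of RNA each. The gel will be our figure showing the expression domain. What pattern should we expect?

Best answer: Any prediction rests on a promoter's published territory holding under new conditions. Such territories are drawn from selected tissues and ages, and related lineages can pass through an expressing phase unnoticed. In the early chick retina, for example, the supposed ganglion-cell marker neurofilament-M appears briefly in precursors of all the other neuronal classes.

Your briefly expressing relative is the lung, which arises from foregut, as the pancreas does, and shows weak PDX1 at E12.5. Ordinarily that is undetectable two days later. With FGF10 as cargo it can persist, apparently because the factor maintains the very progenitors that make it.

So, besides bands from the digestive organs, expect lung expression in some founders. Roughly half develop malformed lungs, although that figure is thinly supported and the proportion giving a band may differ. Your gel could understate this, because sometimes just one lobe is involved and you are leaving out all four right lobes. A blank lane could then pass for proof of specificity.

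List lung as an expected site, and sample all five lobes separately in every founder. Keep tissue for in situ hybridization at several levels to locate small producing clusters, and fill your negative lanes with nontransgenic littermates.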